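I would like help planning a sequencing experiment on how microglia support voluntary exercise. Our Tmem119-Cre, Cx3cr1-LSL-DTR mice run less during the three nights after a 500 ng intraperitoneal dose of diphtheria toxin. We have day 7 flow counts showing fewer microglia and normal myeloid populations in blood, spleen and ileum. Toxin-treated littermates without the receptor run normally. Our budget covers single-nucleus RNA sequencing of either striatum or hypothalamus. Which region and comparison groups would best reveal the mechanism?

First establish whether reduced running requires microglial loss, because either region could simply be responding to events elsewhere. Adult lung interstitial macrophages express both of your drivers and are removed by about a tenth of your dose. Expect them to have been depleted while your mice ran less. Your littermate control cannot reveal this, since it lacks the receptor in every organ.

1. Survey Tmem119 and Cx3cr1 across organs using an atlas or staining. Collect lung and other tissues with current Cre protein and strong Cx3cr1 activity. Lineage labeling alone overpredicts killing.

2. Pilot single injections of 0, 50, about 150 and 500 ng per mouse, retaining your receptor-negative controls. Increase or repeat dosing only if microglial loss is inadequate.

3. Take brain and peripheral tissues together on days 1, 3 and 7, and at your intended sequencing time. The lung population refills in about a week, so adding lung to your existing harvest would falsely reassure you.

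4. From live CD45-positive lung cells, set aside F4/80-positive, CD11c-high alveolar macrophages, which can swamp the loss. Gate low-side-scatter cells expressing CD11b and F4/80. Divide CD64-positive interstitial macrophages by CD206 and CD64-negative monocytes by Ly6C. Count neutrophils and eosinophils for inflammation.

5. Compare absolute numbers across doses. Unless one affects only microglia, repeat the wheel experiment with vehicle, high-dose and low-dose groups. Confirm that the low dose depletes the lung cells while leaving microglia intact throughout.

If low-dose mice also run less, microglial loss is unlikely to be the whole explanation, and I would postpone sequencing. If they run normally, choose the region with clearer microglial loss and sequence all three groups plus receptor-negative controls. Other high-dose effects, including partial lung monocyte loss, will remain possible.

The dose gap is approximate, and an effect of lung macrophage loss on behavior is unproven. These groups let you examine both in your colony.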